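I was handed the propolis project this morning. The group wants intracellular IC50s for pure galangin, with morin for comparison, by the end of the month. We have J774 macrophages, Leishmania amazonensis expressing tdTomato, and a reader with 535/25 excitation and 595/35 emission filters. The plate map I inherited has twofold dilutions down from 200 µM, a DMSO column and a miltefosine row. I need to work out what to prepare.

What matters most is that both compounds are flavonol aglycones. I think of them as green emitters, but in macrophages they can brighten the red channel at tens of micromolar, even after washing and blank subtraction. I would mistake that light for parasites and underestimate inhibition, perhaps missing it entirely. My IC50s should therefore come from counts.

First I will follow an untreated infection to pick the endpoint. A 48-hour treatment is reasonable, but the signal can fade after the second day of infection. Then I will infect and treat chamber slides together with the plates.

I will fix the slides, stain with Diff-Quik and score 200–500 macrophages per culture under oil. My infection index is the percentage infected × mean amastigotes per infected macrophage. Inhibition is 100 × (1 − treated index/vehicle index), which I will fit by nonlinear regression.

The plates need treated, uninfected macrophages at each concentration, washed before reading, because cell-free blanks miss retained compound. I will flag doses where background exceeds vehicle variation or infected wells brighten with dose. For the rest, inhibition is 100 × (1 − treated signal/vehicle signal), after background correction. Unless those doses bracket 50%, I will report only their inhibition values and fit no fluorescence IC50. Subtracting dose-matched cell blanks might help, but I would need counts to confirm it.

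Miltefosine should agree between readouts, though that only validates the reporter. A good promastigote curve would not clear my compounds either.

I also need macrophage toxicity over the same exposure to report CC50/IC50. A ratio near or below 1 would mean I might just be damaging the host cells.

Spectral overlap from cell-associated flavonols with a free 3-hydroxyl is only the likely explanation, and the evidence on thresholds is narrow. My own uninfected wells will have to set the cutoffs.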